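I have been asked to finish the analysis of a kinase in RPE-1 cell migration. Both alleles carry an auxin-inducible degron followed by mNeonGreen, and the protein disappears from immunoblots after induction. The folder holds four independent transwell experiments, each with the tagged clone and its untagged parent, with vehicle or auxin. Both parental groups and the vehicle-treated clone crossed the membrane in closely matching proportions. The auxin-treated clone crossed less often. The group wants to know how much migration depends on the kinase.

Before I divide anything, I need to know whether the vehicle wells represent normal cells. A fluorescent protein added to a degron can partly disable the target. In an assay that demands high activity, the control then behaves like a knockdown, and induction seems to do little even though degradation works. If I were building this line now, I would default to a minimal degron and HA.

That problem would show up as the vehicle-treated clone migrating less than its parent. Here they match, in the very transwell assay I am analysing. The tagging cost, 1 − V/P, is near zero, where V is the clone's migrating fraction with vehicle and P is the parent's. Auxin also leaves the parent alone.

So the usual comparison stands, and I have no reason to rebuild. With I as the clone's fraction after auxin, I will calculate 1 − I/V for each experiment and report the mean and its uncertainty. If we later use this clone in another assay, I will repeat the parental comparison there.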